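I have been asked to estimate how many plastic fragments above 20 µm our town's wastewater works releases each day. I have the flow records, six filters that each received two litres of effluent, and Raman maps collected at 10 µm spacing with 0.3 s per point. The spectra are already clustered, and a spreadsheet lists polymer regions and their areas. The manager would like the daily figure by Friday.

Daily release is fragments per litre times litres per day, so any missing fraction carries straight into my answer. I doubt the spreadsheet. At 0.3 s, weak edge spectra probably went unassigned, shrinking some fragments, splitting others and erasing some entirely. I could be missing half the number and two thirds of the area. Experience differs between labs, so I can't just multiply up. I need to count from photographs and use Raman for identity.

First I'll clamp each filter flat and photograph it in darkfield, with a 20 µm fragment covering more than 50 pixels. If particles touch, I'll need lighter deposits.

After a light blur, I'll threshold each pixel against its Gaussian-weighted local mean minus a constant, starting with windows of 49 pixels for large particles and 9 for small ones. A global threshold could miss many.

Next I'll mark several images by hand and tune the windows, constants and size boundary to minimise mean relative error in count, total area and summed Feret diameters. I must tally misses and false detections separately, since they cancel, and remember that my marking is imperfect too.

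Each particle then gets about 20 s of signal at its centre, or well inside the material if it is curved or hollow, followed by a library match. On a few, I'll try several spots to see whether one is representative. Barely visible or mixed particles may need careful mapping.

If there are too many, I'll measure a random n of the N detected. With k confirmed as plastic, daily release is (kN/n ÷ 2 litres) × daily flow in litres, averaged over the filters.

Finally, I'll test my suspicion by overlaying the old maps, rejoining split regions and remeasuring unassigned particles for longer. Mapped area divided by confirmed optical area will give our own recovery.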